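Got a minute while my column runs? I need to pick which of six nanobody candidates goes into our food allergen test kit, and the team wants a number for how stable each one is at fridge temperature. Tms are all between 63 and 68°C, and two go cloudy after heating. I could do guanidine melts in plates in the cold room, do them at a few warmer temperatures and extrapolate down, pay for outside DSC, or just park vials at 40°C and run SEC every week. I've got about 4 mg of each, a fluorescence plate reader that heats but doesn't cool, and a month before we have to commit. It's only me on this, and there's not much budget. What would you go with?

I'd park vials at 40°C and run weekly SEC, adding a binding assay. With those Tms, all six should be well folded in the fridge, so aggregation and loss of activity are what will separate them.

Sterile filter each at 1 mg/mL in the kit buffer and make twelve 100 µL aliquots in screw-cap tubes, which uses 1.2 mg. Test two now, put eight at 40°C for weekly duplicates, and keep two at 4°C until the end. An incubator limits condensation in the lids better than a heat block.

Spin before injecting and track absolute monomer area, because a precipitating sample can still look 100% monomeric. Run an ELISA dilution series at weeks zero, two and four. Give the team the percentage of monomer and binding retained, explaining that this ranks candidates but doesn't establish shelf life. Clouding after melting is only a tiebreaker.

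The other options suit different needs:

- If the team insists on ΔG at 4°C, equilibrate guanidine plates in the cold room and borrow a cooled reader, since they would warm quickly in yours.
- Warmer melts give a rough ranking, but extrapolate poorly.
- DSC would mostly repeat your Tms, so save the money.

If several tie, choose on performance in food extract and expression yield. Leave spare vials in the fridge now to start your real shelf-life record.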